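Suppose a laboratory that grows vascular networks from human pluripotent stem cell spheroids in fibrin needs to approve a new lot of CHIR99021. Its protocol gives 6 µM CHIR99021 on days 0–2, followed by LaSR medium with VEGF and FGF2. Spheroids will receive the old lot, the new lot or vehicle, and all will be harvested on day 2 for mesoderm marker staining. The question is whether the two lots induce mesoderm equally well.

Matching control networks can conceal different drug responses. In at least one human stem cell line, spheroids in fibrin build similar networks with or without added VEGF and FGF2, yet DAPT prevents vessels with the factors and only thins and shortens them without. Compounds given during vessel formation are therefore screened in both media.

Here, however, every spheroid is harvested on day 2, before the factors would be added. The two arms would be identical cultures. Compare the lots in the usual induction medium alone, with replicate gels and vehicle controls.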